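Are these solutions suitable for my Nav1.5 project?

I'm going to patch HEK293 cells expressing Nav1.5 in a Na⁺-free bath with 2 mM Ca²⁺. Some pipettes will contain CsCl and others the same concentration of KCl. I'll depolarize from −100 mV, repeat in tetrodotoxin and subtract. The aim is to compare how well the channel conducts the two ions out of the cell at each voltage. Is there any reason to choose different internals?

No, those are the internals your question requires.

You may see advice to replace Cs⁺ or K⁺ with N-methyl-D-glucamine (NMDG⁺) under very similar conditions. It applies to people measuring inward tetrodotoxin-sensitive Ca²⁺ current. For them, monovalent efflux is a contaminant that persists after subtraction, and in mouse apical myocytes Cs⁺ efflux obscures their signal completely.

You say that you want to measure conduction out of the cell. The efflux is therefore your signal, and impermeant NMDG⁺ would remove the very thing you came to study.

Run the experiment in the normal way. Match the two internals for pH and osmolarity, keep the bath constant, and correct for each liquid junction potential. Allow time for the pipette contents to equilibrate with the cell. Use enough tetrodotoxin for Nav1.5, which is relatively resistant and needs micromolar concentrations. Because expression varies, alternate the internals among cells from the same culture. Then plot the subtracted outward current density against voltage for each ion.

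Stay with CsCl and KCl.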